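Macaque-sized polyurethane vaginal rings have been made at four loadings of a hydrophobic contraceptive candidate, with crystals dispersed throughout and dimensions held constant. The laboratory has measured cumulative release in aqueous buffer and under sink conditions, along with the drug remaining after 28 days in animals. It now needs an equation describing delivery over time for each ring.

In a sink bath, the matrix controls release. Represent this by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0 and pools A and B total the loading.

In an animal, drug enters a tiny fluid volume. With clearance CL from that fluid and concentration C, sustained release approximately equals CL × C. Since C cannot exceed the solubility Cs, this rate cannot exceed CL × Cs, although absorption never stops. Loading appears nowhere in that bound, so scaling by sink results fails once it is reached. Superimposed buffer curves hint that it has been.

To represent the restraint, retain the amounts and slow both rates:

Pvivo(t) = P0 + A(1 − exp(−αt/(1 + γ))) + B(1 − exp(−βt/(1 + γ))).

Mass balance requires Pvivo(28 days) to equal initial content minus mean residual content. Solve numerically for γ. Above the threshold, sink release grows while this target stays put, so γ must rise and has to be found for every loading.

Saturation is an inference from one human product. Locate any macaque plateau from the residuals, and only interpolate between tested loadings.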